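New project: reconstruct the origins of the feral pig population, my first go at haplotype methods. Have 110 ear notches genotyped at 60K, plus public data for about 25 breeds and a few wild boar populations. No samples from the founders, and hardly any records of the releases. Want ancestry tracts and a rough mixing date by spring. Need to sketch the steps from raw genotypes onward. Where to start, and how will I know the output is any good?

Start by identifying plausible sources. Merge everything on Sscrofa11.1, reconcile strands, and drop A/T and C/G SNPs, close relatives, and SNPs or pigs missing over 5% of calls. Run PCA and ADMIXTURE on an LD-pruned copy.

Phase the unpruned autosomes together in Beagle with a pig genetic map. Then try MOSAIC, which estimates tracts and dates without exact founder references, starting with two ancestries.

To judge the output, simulate mixtures 10, 30 and 100 generations old from held-out reference populations, and see what you recover. MOSAIC's expected accuracy can be optimistic, and even sources with high Fst blur if each donor is equally related to both. Check Rst, its measure of donor contrast, as a rough guide. Real ancestry totals should roughly match ADMIXTURE and survive changes of seed and donors. If tracts are unreliable, report global proportions and an ALDER date.

Bootstrap chromosomes for a date range, remembering that repeated releases blur into one intermediate date.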